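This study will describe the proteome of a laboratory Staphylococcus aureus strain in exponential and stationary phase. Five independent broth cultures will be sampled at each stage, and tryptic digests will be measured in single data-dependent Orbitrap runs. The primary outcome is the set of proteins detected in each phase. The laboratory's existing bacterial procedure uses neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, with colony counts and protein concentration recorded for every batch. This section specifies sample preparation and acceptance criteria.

The natural first choice would be to keep the TFA procedure and accept any batch with no colonies and enough protein. Both criteria can be met in S. aureus while roughly two thirds of identifiable peptides are missed. We will therefore base acceptance on identifications.

Bead-beating will be the default. Portions of 2 OD units will be heated in 500 µL of 2% SDS (95 °C, 10 minutes) and disrupted with 0.1 mm silica beads (three 45-second cycles, 6.5 m/s, 90-second rests). Cleared lysates will undergo SP3 cleanup, reduction, alkylation and overnight digestion with 1:50 trypsin at 37 °C.

Because little is known about how the deficit varies with strain or growth phase, one culture per phase will first be divided between the two methods in triplicate. Peptide loads and acquisition will be identical, and match-between-runs will be disabled to keep losses visible. We will report fully cleaved peptides, coefficients of variation and coverage, defined as proteins with at least two peptides divided by protein-coding genes. TFA will be adopted only if its depth is comparable in both phases. Inactivation will be verified independently.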